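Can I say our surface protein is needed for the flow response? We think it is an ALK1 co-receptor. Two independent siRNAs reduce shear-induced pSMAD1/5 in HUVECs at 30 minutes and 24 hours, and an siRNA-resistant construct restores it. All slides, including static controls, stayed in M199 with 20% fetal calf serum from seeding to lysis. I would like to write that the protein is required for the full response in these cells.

Go ahead and write that, keeping the claim to cultured HUVECs. Such a conclusion becomes doubtful when cells are starved and sheared briefly in low serum. BMP9 and BMP10 are then scarce, so a protein that helps capture them can look essential even though well-supplied cells manage without it. Your cells stayed in 20% serum, which provides roughly 100–3,000 pg/mL BMP9, above ALK1's half-maximal point of about 50 pg/mL. The defect also persists after a day of flow. Your ordinary comparison of knockdown with control supports the sentence as it stands.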